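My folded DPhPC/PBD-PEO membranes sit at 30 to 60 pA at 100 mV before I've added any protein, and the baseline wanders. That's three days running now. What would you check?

My best bet is a poor seal where the blend meets the aperture rim. Your current corresponds to about 2 to 3 GΩ, whereas you want at least 10 GΩ and a steady baseline.

First, check that the current is near zero at 0 mV and reverses at -100 mV. If it barely changes, suspect an amplifier offset. Then lower the buffer below the aperture on both sides, since any conductance that remains is bypassing the membrane. If it disappears, fold plain DPhPC in the cleaned chamber. A good seal implicates the blend or its compatibility with your pretreatment oil, while a leak points to the film or contamination.

I would consider the causes in this order:

1. The blend may be poorly mixed or spread. Make it fresh from chloroform stocks, dry it thoroughly, and check that it dissolves completely in your spreading solvent. Allow 10 to 15 minutes for evaporation before folding slowly. If it still leaks, halve the polymer fraction.

2. The aperture may be poorly primed or damaged. Apply 1 to 2 µL of 1 to 5% hexadecane in pentane to each side of the clean, dry film and let the pentane evaporate. Replace the film if the rim looks ragged under a microscope. If your pretreatment contains silicone oil, start here, because it can make these hybrids leak even when plain DPhPC seals well. Refolding leaves the oil in place, so use hexadecane alone on a fresh film in a cleaned chamber.

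3. Buffer may be creeping around the film. Take the chamber apart, rinse off any salt, dry it fully, and reassemble it with a continuous ring of grease.

4. Detergent or protein may have carried over from earlier runs. Wash repeatedly with water and ethanol, if your chamber tolerates it, and use fresh buffer and solvent.

If the baseline also wanders at 0 mV, rechloride the electrodes and check that they settle within a few millivolts of each other in the same buffer.

Should the blend still leak, try a 50 to 80 µm aperture and work upward from about 5 mol% polymer. Watch each membrane for five minutes at 100 mV before spending protein on it.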